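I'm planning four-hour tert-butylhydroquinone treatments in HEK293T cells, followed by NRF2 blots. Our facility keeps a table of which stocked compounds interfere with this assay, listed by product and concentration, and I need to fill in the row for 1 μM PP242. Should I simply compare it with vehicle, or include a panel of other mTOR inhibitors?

A single-inhibitor comparison can give one target credit for everything a molecule does. PP242 is a case in point: it can stop NRF2 accumulating in HEK293T when Torin1, rapamycin and starvation don't, so it probably acts outside mTOR.

But that mistake requires a claim about the target, and your table makes none. Interference counts whichever protein causes it, and other inhibitors couldn't change this entry.

Use the simple comparison. Results with PP242 vary between labs, so measure it yourself. Run vehicle and 1 μM PP242, each with and without activator, in independent replicates. Normalize NRF2 to loading, compare the two increases, and record whether PP242 reduces induction at that concentration.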